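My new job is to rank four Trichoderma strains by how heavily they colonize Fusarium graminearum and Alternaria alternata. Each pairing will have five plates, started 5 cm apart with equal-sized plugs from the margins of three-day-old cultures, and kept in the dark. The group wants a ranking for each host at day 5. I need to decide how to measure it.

Unequal starting inoculum is the usual objection, but the plugs are matched for size and age, so I can leave that aside.

What needs thought is that I'm measuring one thing growing within another, and only the top of the mixture is on view. Any score taken from that face treats a thin film and a thick mat alike, and gives buried material no credit. If the hidden share varies among samples, the error won't cancel in a comparison.

On these plates it may well vary. Trichoderma can run over the top of Alternaria yet first enter Fusarium along the agar, and strains covering the same area can differ in density. A coverage score could tie unequal strains, or make Fusarium seem hardly invaded. I don't know which routes my four will take, and there's no general correction factor.

I'll therefore count Trichoderma DNA in the whole host colony, keeping photographs as a secondary record. That means harvesting everything inside the outline, top to bottom, and nothing outside it. A plug could miss a patch, and a light scrape would leave the bottom layer behind. I'll weigh, freeze and homogenize each plate's material separately, and extract a weighed portion.

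For absolute qPCR I need tenfold standards, an efficiency of about 90–110%, and Trichoderma-specific primers whose target has the same copy number in all four strains. Then I'll convert to copies per colony and rank the strains by mean log10 copies within each host.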